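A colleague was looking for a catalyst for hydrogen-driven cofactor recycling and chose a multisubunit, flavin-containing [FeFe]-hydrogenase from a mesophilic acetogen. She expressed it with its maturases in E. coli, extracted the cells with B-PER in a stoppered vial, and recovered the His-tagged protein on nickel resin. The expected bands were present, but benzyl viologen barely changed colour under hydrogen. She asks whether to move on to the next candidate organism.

Dropping this candidate now could mistake extraction damage for a poor catalyst. A detergent protocol can cut the activity of a multisubunit hydrogenase by more than an order of magnitude and still deliver bands on a gel.

She should repeat the preparation by sonication, adding 1 mM DTT and 2 mM FMN to her nickel loading buffer. Those additives belong to the remedy, because oxidation and flavin loss are possible causes alongside the detergent itself. Suitable settings are 20% amplitude in 5-second bursts with equal rests, below 10 °C, until no more protein is released. Aeration is manageable with nitrogen-saturated solutions, argon flushing and a submerged probe.

She should then measure activity per milligram before and after the column, with nitrogen controls. Provided the resin tolerates dithionite, she should compare buffers with and without a fresh addition, since it reportedly slows activity loss in some related enzymes.

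Support for this approach comes from a single thermophilic complex, and some hydrogenases tolerate detergent. Lysing two halves of one pellet by the two methods, with matching additives, will show how hers behaves.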